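A total overstates any one component when others contribute unnoticed.

Soil DNA classed as "plant pathogen" includes parasites of every plant. In pots of grass, a shift in that total can come from a fungus probably living on moss, and say little about disease in the grass.

Likewise, when maize leaves receive labelled carbon dioxide, the eventual labelling of the metabolite malate exaggerates its photosynthetic share, probably because malate with other jobs becomes labelled as well.

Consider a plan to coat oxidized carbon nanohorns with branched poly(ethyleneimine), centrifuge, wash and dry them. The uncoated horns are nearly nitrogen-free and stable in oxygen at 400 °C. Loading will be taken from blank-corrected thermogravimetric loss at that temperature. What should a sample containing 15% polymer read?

The loss is again an unsorted sum, open to inflation by anything the blank misses. Polymer corresponds to grass pathogens or photosynthetic malate, and horn carbon to the extras. Expect roughly 15% if the horns survive, and more otherwise.

Oxidized nanotubes apparently lose their stability when coated with polyamines, giving up to two- to threefold overestimates. Nanohorns may behave similarly, so quantify by nitrogen elemental analysis. If washed, dry coated horns, starting horns and the applied polymer contained 4.6%, 0.1% and 30.1% nitrogen, the loading would be 100 × (4.6 − 0.1)/(30.1 − 0.1), or 15%. Report that value, and take a much larger thermal figure as a sign of early burning.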